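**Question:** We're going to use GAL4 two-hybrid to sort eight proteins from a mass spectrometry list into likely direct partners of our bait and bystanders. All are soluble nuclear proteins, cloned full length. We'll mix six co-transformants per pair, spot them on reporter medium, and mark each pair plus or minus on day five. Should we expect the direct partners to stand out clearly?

**Best answer:** Membrane anchors keeping fusions out of the nucleus are a common concern, but your proteins are soluble and nuclear already. Consider instead that your unit of measurement contains several things that may differ. Whatever is confined to a small part of such a unit gets watered down. In fly brains, for instance, strongly male-enlarged regions are overlooked when people measure conventional compartments that don't match them.

Your spot is the compartment, and responsive colonies are the overlooked region. Some direct partners could look doubtful or blank, and be filed as bystanders.

Although the evidence is narrow, a real interaction can turn on reporters in only 5–20% of co-transformants. At the low end, six colonies include no responder about three times in four. Patch 50–100 individually for each pair and both empty-vector controls, and replace plus or minus with positives over viable colonies. Keep any candidate that beats its controls in two independent transformations, then check the infrequent responders by pull-down with bacterially expressed proteins.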